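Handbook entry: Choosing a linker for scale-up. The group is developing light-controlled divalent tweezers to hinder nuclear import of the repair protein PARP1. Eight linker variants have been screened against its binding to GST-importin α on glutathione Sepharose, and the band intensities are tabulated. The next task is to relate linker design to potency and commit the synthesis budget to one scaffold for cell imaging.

A trend drawn straight from these bands could describe which linkers avoid the resin, sending the budget to an inferior scaffold. Tweezers that bind Sepharose can inhibit well and still score as failures.

1. Restore all eight candidates. Disregard bands for any compound that colours bait-free beads or makes them retain PARP1.
2. Preincubate 50 nM Cy5-labelled PARP1 signal peptide with each variant at 20 µM, testing isomers separately. Adding compound last risks missing inhibitors that cannot displace bound importin.
3. Titrate importin and read fluorescence anisotropy, which needs no resin. Hold peptide, compound and timing constant, and include a solvent-only series.
4. Fit apparent KD with the quadratic binding equation and divide by the solvent value. Base linker comparisons on this ratio.
5. Exclude aggregation and dye artefacts, then fund the largest reproducible shift. Break unresolved ties on solubility or ease of synthesis, because the limited evidence supports finding inhibitors better than finely ordering them.
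6. Test full-length protein and cells before scaling up, since blocking a peptide establishes neither cellular activity nor light control.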